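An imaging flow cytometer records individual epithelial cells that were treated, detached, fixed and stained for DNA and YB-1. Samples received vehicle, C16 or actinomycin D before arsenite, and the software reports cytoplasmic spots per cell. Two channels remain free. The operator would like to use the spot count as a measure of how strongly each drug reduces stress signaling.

Spot counts reflect both signaling and the cytoplasm's readiness to condense mRNA. An hour's pretreatment with 5 μM C16 can remove granules while sparing eIF2α phosphorylation. Like actinomycin D, it sends HuR and TIA-1 out of nuclei, possibly keeping mRNA dissolved.

It follows that neither counts nor kinase identity reveal what a drug changed. Assign the free channels to phospho-eIF2α and HuR, include drug-only samples, and compute mean nuclear HuR divided by mean cytoplasmic HuR. A ratio below vehicle with sustained phosphorylation indicates relocation despite intact signaling, although it does not prove relocation caused the loss.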